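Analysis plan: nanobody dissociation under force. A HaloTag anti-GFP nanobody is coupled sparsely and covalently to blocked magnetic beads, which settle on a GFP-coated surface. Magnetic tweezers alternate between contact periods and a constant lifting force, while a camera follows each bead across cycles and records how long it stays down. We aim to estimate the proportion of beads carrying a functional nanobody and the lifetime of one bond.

The natural first pass would count every bead ever held down. However, nanobody merely adsorbed to the blocker may hold once and be pulled away, exaggerating that proportion and possibly understating lifetimes. We will therefore count and time only beads that bind, release and bind again under load. Beads held once will be tabulated separately within the total tested. Because this artifact's frequency is unestablished, beads without Halo ligand will receive the complete nanobody fusion and identical handling. Unless they almost never qualify, we will tighten washing or require more repeats.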